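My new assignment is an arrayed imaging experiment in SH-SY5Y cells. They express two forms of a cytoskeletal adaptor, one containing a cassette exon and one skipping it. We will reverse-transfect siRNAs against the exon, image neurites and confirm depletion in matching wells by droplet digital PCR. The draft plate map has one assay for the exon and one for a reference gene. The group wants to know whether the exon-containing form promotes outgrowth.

The map needs an assay for the skipped form. It is tempting to enter that form as 100% because the siRNAs cannot match it, yet such siblings often rise or fall reproducibly, depending on the siRNA. Counting droplets will not change that biology.

First, I will write down my expectation, which is a skewed ratio with the skipped form generally nearer control than the target. Knockdown strength will probably vary too. The evidence comes from few genes, and compensation is only a proposed cause, so direction and size must come from my pilot.

Second, I will give four siRNAs their own wells, since agreement between two can mislead. I also need a non-targeting control, an independent control transfection, a pool against both forms and a knockdown of the skipped form.

Third, and most importantly, every siRNA gets assays for the included exon, the skipping junction and a constitutive region.

Fourth, I will normalize each concentration to the reference gene and divide by the control value. This replaces the 2^(−ΔΔCt) calculation used in qPCR. I will report target T, sibling S and T/S. If T were 0.3, the ratio would be 0.25 at S = 1.2 but 0.4 at S = 0.75. The draft map would make those conditions look identical.

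Fifth, I will run three independent transfections and believe shifts that recur beyond control variation. The constitutive signal should be about fT + (1 − f)S, taking f as the target's fraction of the gene's copies in control cells.

Sixth, I will retain siRNAs that reduce the target absolutely and relative to the skipped form, even if that form moves. Roughly equal losses get labeled whole-gene knockdown.

Finally, I will compare neurite length with T, S and T/S. I can be most confident if shortening appears whichever way S goes and differs from the effect of depleting the skipped form. Otherwise, sibling and off-target explanations stay open. Normal neurites with the pool would not settle the matter, because removing both forms can mask an isoform's role.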